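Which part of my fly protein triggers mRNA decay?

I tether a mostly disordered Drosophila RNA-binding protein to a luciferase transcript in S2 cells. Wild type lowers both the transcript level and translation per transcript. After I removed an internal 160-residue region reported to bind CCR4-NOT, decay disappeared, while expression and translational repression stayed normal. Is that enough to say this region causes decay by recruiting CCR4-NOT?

Results like yours arise when a deletion removes the active element, disables one nearby, or shortens a necessary connection. Each can leave expression and translational repression untouched, so you can't credit the region or CCR4-NOT yet.

Make back-to-back deletions of roughly 20 residues throughout the region and beyond both ends. Tether fragments that exclude it, too. A flank that is uniquely required and also triggers decay alone gets the credit.

Where a little deletion stops decay, try scrambles that preserve length. If decay returns, that stretch probably sets spacing. Measure translation independently, because it could still require the original sequence.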